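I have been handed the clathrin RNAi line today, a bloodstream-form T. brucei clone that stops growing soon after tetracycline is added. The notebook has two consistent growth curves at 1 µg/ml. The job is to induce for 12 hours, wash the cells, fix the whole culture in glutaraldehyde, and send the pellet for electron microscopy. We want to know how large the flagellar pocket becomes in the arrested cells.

The default is 1 µg/ml tetracycline, and its weakness is that it can be a huge excess. If washed cells are supposed to recover, leftover inducer could sustain the RNAi and disguise a reversible arrest. For that sort of job I would titrate doxycycline above and below 300 pg/ml and use the least that reliably stopped growth completely.

There is a wash in this protocol too, but the next thing these cells meet is glutaraldehyde. None of them has to restore clathrin or divide again, so a trace of tetracycline in the pellet cannot affect the answer. What I need is strong depletion at the moment of fixation, and the established dose already gives a consistent arrest.

I will go ahead with 1 µg/ml. I will split one healthy culture into induced and uninduced flasks, count both at the start and at 12 hours, and wash and fix them identically. Then I will measure the pockets on coded images so that I do not know which sample I am scoring.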